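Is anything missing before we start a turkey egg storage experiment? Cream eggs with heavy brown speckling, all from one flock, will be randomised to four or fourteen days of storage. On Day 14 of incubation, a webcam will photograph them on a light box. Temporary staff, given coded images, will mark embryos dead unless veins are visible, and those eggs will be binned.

Best answer: Coding the images takes care of scorer expectations. It doesn't help with a default verdict that only fine detail can overturn. When that detail has to survive a cluttered surface and a camera, every loss of information favours the default.

Yours is "dead". Speckles and webcam resolution will probably hide some veins, so you risk overstating mortality in both groups and binning viable poults.

Run a pilot first, and include the air-cell boundary. In spotted ibis eggs it is the best-supported feature for untrained people reading photographs: well defined at the blunt end suggests alive, and smeared suggests dead or infertile. Veins may still work through your paler shells, so compare the two cues. Photograph both ends, let staff mark poor images unreadable, and bin nothing. Establish true status by hatching and opening the failures, then calculate the fractions of living and dead embryos that each person calls correctly. If eggs with no visible veins go on to hatch, drop the vein requirement.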